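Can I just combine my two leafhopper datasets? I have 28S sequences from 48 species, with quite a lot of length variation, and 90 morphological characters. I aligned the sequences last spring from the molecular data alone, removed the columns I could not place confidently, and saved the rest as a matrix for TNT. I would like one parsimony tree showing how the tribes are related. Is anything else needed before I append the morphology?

Most people would concatenate the matrices and run an equally weighted search, and that is the right choice here.

Combining length-variable rRNA with morphology needs extra care when the program chooses the alignment and the tree together, as POY does with unaligned fragments. Bases can then move into positions that favor the morphological tree, concealing disagreement. The remedy there is to lock the sites established by secondary structure and leave only the doubtful regions free.

Your columns, however, were settled without morphology, and TNT will score them as they stand. Morphological characters may outvote a molecular site, but they cannot rearrange it.

Check that the taxon names match, append the 90 characters, and state whether remaining gaps count as missing data or a fifth state. Search until independent runs keep reaching the same shortest length, then take the strict consensus. Bremer support and ordinary jackknifing of characters are both suitable, although they are conditional on your alignment. Finally, analyze each dataset separately to see where the two disagree about the tribes.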